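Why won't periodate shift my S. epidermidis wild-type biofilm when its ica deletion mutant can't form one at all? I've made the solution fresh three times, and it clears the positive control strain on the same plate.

My best bet is that your wild type does depend on the ica polysaccharide, PIA, and periodate is missing it. Periodate can leave PIA-dependent biofilms intact, probably because it opens sugar rings without cutting the backbone. Your positive control shows only that the reagent works. Not every lab sees this resistance, so check your strain with dispersin B, which cleaves PIA specifically.

The next possibility is that protein or extracellular DNA holds the mature structure together too, since the mutant only tests what is needed for formation. The wild type may also make a thicker biofilm that your treatment doesn't oxidise enough. Less likely, the mutant has a second defect that exaggerates the importance of ica.

One plate should separate the first three. Treat washed, unfixed biofilms, grown for 6 and 24 hours, with dispersin B at 20 µg/ml for 30 minutes at 30°C, your usual periodate, proteinase K at 100 µg/ml, or DNase I at 100 µg/ml with magnesium and calcium, giving the last two enzymes two hours at 37°C. Include each of those two followed by a rinse and periodate, plus 40 mM periodate overnight at 4°C in the dark, all with matched buffer controls.

Removal by dispersin B shows PIA dependence, whatever periodate does. If proteinase K or DNase also works, alone or before periodate, that points to a mixed matrix. If the stronger periodate works, dose probably contributed. If only young biofilms respond to periodate, the resistance comes with maturation. Look at the wells before staining too, so you can see whether the film has actually gone.

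If dispersin B fails too, check PIA production by immunoblot and complement the mutant.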